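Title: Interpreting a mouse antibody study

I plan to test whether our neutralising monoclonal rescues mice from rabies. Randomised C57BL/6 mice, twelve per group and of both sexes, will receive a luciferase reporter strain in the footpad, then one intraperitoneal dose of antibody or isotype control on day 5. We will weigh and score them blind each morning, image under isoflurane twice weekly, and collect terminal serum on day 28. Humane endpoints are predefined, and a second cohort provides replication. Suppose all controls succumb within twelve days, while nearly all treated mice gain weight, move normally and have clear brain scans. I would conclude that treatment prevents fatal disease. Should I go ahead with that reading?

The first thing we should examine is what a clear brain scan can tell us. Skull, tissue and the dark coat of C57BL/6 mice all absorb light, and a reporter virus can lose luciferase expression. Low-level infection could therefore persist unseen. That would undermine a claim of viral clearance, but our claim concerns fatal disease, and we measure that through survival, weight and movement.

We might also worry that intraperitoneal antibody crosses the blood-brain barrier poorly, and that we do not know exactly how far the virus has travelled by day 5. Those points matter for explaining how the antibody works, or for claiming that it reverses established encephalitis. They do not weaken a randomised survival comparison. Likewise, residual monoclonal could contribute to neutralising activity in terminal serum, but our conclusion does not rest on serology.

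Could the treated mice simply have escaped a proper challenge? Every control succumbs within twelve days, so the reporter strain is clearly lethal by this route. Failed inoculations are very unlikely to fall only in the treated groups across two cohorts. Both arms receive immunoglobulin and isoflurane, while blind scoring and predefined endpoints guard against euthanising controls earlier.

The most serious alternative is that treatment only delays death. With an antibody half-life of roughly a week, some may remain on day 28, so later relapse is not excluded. Would a mouse whose disease was merely postponed look any different by then? Twenty-three days is only about three such half-lives, leaving around a tenth of the dose, which could still restrain spread. Antibody need not eliminate virus already inside neurons, and a small focus in the footpad, ganglia or cord would not appear on a brain scan. Delay and rescue therefore both predict normal weight, movement and images.

The controls' twelve-day course tells us only how fast unrestrained infection kills. Rabies can incubate for months, so unless the mice's own immunity takes over, disease could emerge well after we had counted them as saved. A second cohort stopped on day 28 would miss it too. Outcomes vary between laboratories, so we need to check this with our own virus and antibody.

I would report only survival to day 28 for now, because later relapse remains possible. Before claiming prevention, we should make that bleed nonterminal and follow survivors to about day 120 with the same scoring and imaging, then test their brains by RT-qPCR for infection the scans could miss.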